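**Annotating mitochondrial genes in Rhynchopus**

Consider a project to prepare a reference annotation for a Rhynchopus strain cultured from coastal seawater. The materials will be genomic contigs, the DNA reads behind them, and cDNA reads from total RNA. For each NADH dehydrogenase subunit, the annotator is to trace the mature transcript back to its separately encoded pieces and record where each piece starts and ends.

These transcripts arise when separately transcribed modules are trimmed and trans-spliced. Some modules gain uridines at their 3′ ends, and some undergo dense A-to-I and C-to-U editing, often close to a junction. An ordinary aligner treats the edits as mismatches, so it can leave a stretch unplaced even when its DNA is in the assembly.

Clustered editing occurs in Rhynchopus. Apparent mini-modules that fit a neighbour's flank are known from Hemistasia phaeocysticola cox1, where edited module ends are the likely explanation. In a Rhynchopus gene, examine each gap individually, as follows.

1. Place the clear modules by ordinary alignment and put their contigs in transcript orientation.
2. At each gap, continue both neighbours' alignments into their adjoining DNA. Accept genomic A opposite cDNA G, genomic C opposite cDNA T, and known DNA variants. Allow up to about 50 additional Ts after the upstream module. This is the essential step, because it finds fits that default scoring discards.
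3. Apply the same procedure to many shuffled versions of each flank, since relaxed matching also helps unrelated sequence. Extend a module only if its real flank is clearly superior.
4. If neither flank qualifies, leave the stretch unassigned and search all contigs and raw DNA reads with the same allowances. A long stretch that fits neither flank calls for a missing-module search, which may lead to an unsampled chromosome.
5. Never place a stretch of several nucleotides by alignment alone. A mistaken merger erases a module and creates false editing sites. Inspect the neighbours' unspliced precursors, where an edited copy between the module body and its untrimmed flank supports extension. Absence of such copies is uninformative, since trimming might come before editing.
6. Use the DNA reads to exclude genomic variants before recording edits.

Enter a stretch as a separate module when it matches its own locus uniquely and has its own precursor.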